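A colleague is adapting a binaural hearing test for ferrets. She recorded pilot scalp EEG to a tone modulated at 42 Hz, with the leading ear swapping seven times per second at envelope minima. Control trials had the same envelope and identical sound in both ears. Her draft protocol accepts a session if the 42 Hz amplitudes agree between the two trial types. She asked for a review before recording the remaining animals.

Move the modulation to 84 Hz before relying on that rule. The switching response has harmonics, and its sixth lands exactly on 42 Hz, so good sessions could fail. Although isolated phase changes can suppress the envelope response, in humans periodic switching tends to raise its measured amplitude modestly, plausibly through this overlap. Near 80 Hz the harmonics have largely faded, making the comparison safer. That evidence is limited and may not transfer to ferrets, so pilot the new rate and inspect 77 and 91 Hz. If switching produces peaks there, judge quality from nonharmonic noise bins and artifact rejection rates.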